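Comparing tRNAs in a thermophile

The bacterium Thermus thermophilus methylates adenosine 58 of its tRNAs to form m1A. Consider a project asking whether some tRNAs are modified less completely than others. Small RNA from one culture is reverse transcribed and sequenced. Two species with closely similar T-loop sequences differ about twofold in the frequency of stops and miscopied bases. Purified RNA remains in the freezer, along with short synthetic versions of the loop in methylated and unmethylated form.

The two signals come from different native molecules, each with its own unknown chance of revealing m1A. Reverse transcriptase can insert the correct T opposite the modification, and similar loops need not be bypassed equally often. The weaker signal therefore does not establish lower methylation. Nor can the synthetic loops decide the matter, since their calibration slope may not transfer to whole tRNA.

Compute s = a + (1 − a)m, where a is the fraction of reads reaching the 3′ neighbour that stop there and m is the site's mismatch fraction. Confirm and background-correct it against a methyltransferase knockout. Given equal recovery of stopped and extended cDNAs, occupancy lies between s and 100%.

To compare the species, isolate each from the frozen preparation and perform nucleoside LC-MS with an isotope-labelled internal standard. For a tRNA with one m1A, occupancy equals m1A/A times its adenosine count, with roughly 10% error. Dividing s by occupancy calibrates that site under that protocol only. Evidence on how widely detection varies is limited, so measure both.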